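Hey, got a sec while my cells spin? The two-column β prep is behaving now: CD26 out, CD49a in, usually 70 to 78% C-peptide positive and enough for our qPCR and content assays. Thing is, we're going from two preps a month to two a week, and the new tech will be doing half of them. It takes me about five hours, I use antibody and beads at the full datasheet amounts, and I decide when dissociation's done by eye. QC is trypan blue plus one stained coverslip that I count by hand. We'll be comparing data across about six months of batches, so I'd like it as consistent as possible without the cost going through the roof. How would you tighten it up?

I'd keep both columns, standardize the dissociation and move QC to flow, then pay for it by titrating reagents. In order:

1. Fix the input and dissociation, probably your biggest source of operator variation. Specify differentiation day, cells per mL of enzyme, temperature and pipette strokes. Run one time course, sampling every three to five minutes, and choose the shortest time giving about 90% single cells with good viability. Photograph that endpoint and allow one defined extension.

2. Titrate on one split batch. Try full, half and quarter antibody amounts, then beads, keeping cell concentration and timing constant. Confirm the lowest amount that preserves purity and yield on two more batches. Cut CD26 cautiously, since underlabeled cells end up in your product.

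3. Run flow for C-peptide, somatostatin, NKX6.1 and glucagon, keeping the first two if you only have room for two. δ cells can follow β cells through this sort, and a shifting δ fraction can look like an expression change in your qPCR. This may not happen in every lab, so check your first few preps for somatostatin-positive, C-peptide-negative cells, and keep tracking them if they're substantial or variable. Fix about 200,000 cells before and after sorting, and stain weekly alongside a frozen aliquot of one fixed reference batch. Without a cytometer, use automated counting on two coverslips. Keep trypan blue for viability.

4. Set pass criteria now. Check them against past preps, but at least 85% viability and 65 to 70% C-peptide is a reasonable start. Log yield, operator and reagent lots too.

5. Protect the six-month comparison. Reserve single lots of enzyme, antibodies and beads, expiry permitting, and always harvest at the same time after sorting. Store samples at −80°C and assay them in mixed batches, with a pooled control on every plate.

6. Train the tech on two or three split preps, aiming for purity within about five percentage points of yours. Afterward, both of you should handle every experimental group, so operator differences don't look like biology.

For time, aliquot reagents ahead, use a one-page checklist, and add DNase and a 30 to 40 µm straining step to prevent slow columns. CD49a alone is worth one side-by-side test, but only switch if purity and α and δ contamination match, and do it before the series starts.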